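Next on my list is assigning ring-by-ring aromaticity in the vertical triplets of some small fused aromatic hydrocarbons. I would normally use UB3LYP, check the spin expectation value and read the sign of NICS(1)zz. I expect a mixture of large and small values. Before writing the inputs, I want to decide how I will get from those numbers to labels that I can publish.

The small values need the most care. For triplet naphthalene and anthracene, UB3LYP is some 10–30 ppm more positive than full π-space CASSCF despite clean spin, enough to relabel anthracene's outer rings. That doesn't establish which method is better, and in other molecules it's a risk I need to check.

So every UB3LYP input gets a UHF partner with the same coordinates and basis, and I publish both numbers. Clear agreement in sign keeps the label. Otherwise, including when either is near zero, I'll report method dependence and add CASSCF as another opinion where I can afford it.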